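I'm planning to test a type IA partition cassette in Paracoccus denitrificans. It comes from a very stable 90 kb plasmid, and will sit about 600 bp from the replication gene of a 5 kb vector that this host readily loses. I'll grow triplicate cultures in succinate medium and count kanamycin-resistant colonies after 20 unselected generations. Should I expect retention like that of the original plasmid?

You are moving a system from a roomy molecule to a cramped one. A protein that spreads over kilobases may be harmless in its native surroundings, yet suppress vital genes when they are placed next door. Your replication gene, and perhaps the marker, will lie within ParB's range. I therefore suspect that retention could be poor even if the cassette is sound, inviting a false negative.

To make the result interpretable, enclose the cassette between two symmetric, high-affinity lac operators, add lacIq to the backbone, and use no inducer. You need both additions: in E. coli, operators help only with extra LacI, which probably halts ParB. That isn't established for Paracoccus, so assay empty and cassette plasmids with and without lacIq, including qPCR for copy number. A benefit seen only with lacIq would suggest that spreading was hiding the cassette's activity.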